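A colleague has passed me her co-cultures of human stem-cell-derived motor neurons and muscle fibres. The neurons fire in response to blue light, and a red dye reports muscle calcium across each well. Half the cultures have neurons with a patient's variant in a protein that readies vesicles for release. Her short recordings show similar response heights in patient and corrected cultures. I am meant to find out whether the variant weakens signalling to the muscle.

Those matching heights could conceal poor release. Worms with severe priming defects can peak normally, probably because their muscle is hyperexcitable, yet they fatigue early. I will therefore stimulate for about two minutes, remove the light offset, and express each well's rise above baseline as a fraction of its own peak. A lower average late in the recording than in corrected cultures would suggest impaired transmission. Whether human cultures behave this way is uncertain, so I will first set and verify the timing with a known release defect.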